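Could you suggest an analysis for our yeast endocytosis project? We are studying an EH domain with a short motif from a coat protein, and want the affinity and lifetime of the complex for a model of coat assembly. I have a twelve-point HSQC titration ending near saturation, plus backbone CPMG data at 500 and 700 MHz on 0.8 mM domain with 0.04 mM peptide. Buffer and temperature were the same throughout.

Fix the bound population from your titration, and give the complex its own R2. Obtain Kd from fast-exchanging peaks or full lineshapes, then use pB = [S − √(S² − 4PL)]/(2P), with P = 0.8 mM, L = 0.04 mM and S = P + L + Kd.

This matters because a weakly held motif can move among several bound arrangements, lifting R2 well above what its size implies. A standard fit with a common R2 absorbs that by reducing pB. It can look excellent and reproduce your shifts while overstating Kd about tenfold. Evidence beyond a single domain is lacking, so inspect your own endpoint spectrum for persistently weak contact-site peaks, remembering that incomplete saturation also broadens them.

Analyze both fields together with the Bloch-McConnell equations. Use a global kex, one shift difference in ppm per residue, and two R2 values per residue at each field. The weak peaks should receive the high bound values.

Your lifetime is 1/koff, where koff = (1 − pB)kex. Repeat across the plausible Kd and concentration ranges. Please also quote koff from the standard fit, since theory suggests its kex absorbs the relaxation difference.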